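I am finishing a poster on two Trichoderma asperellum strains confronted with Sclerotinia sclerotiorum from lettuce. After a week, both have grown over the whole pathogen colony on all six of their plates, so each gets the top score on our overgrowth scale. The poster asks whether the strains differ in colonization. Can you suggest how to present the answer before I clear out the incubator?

A quick verdict of "no difference" would mistake equal coverage for equal amounts of fungus. Your scale has reached its ceiling, and it never registered mat density or invasion along the agar beneath the Sclerotinia. Keep those plates and quantify the Trichoderma DNA.

After photographing them, gather all mycelium within each Sclerotinia outline, including the overgrowth and the deepest layer. Avoid plugs, which can miss patchy invasion. Weigh, freeze and homogenize each harvest, and extract a weighed portion.

Use absolute qPCR with Trichoderma-specific primers for a target present once per genome in both strains. Check that Sclerotinia alone gives no signal, that efficiency is about 90–110%, and that diluted extracts show no inhibition. Convert Cq to copies with a tenfold standard series, then multiply by dilution factor × (elution volume/template volume) × (harvest mass/extracted mass).

On the poster, plot log10 copies per colony with one point per plate. A mean difference d represents a 10^d-fold change. Mention sporulation, since spores contribute DNA, and avoid claiming that more DNA proves killing.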